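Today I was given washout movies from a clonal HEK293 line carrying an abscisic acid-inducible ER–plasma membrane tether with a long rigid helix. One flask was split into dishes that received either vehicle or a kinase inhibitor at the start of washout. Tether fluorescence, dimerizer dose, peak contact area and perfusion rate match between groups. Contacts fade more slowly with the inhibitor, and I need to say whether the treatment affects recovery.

The essential step is to compare recovery directly between treated and vehicle dishes. I will top-hat filter the plasma membrane partner's channel, apply an Otsu threshold and remove pre-existing intracellular spots. Then I will fit area fraction to A(t) = P + (A_peak − P)exp(−k_off·t), letting P vary. The quantities to compare across independent dishes are ln2/k_off and the residual, (P − A₀)/(A_peak − A₀), where A₀ is the unstimulated level.

Does the long helix complicate this? It would if the groups carried different lengths, because a longer rigid bridge itself produces earlier, larger contacts that clear later and less fully. These dishes came from one flask of one clone, so they share the same spacer, and it cannot account for a difference between them. Expression and stimulus match too.

The straightforward reading therefore stands. If the difference holds across replicates, I will report that the inhibitor slows recovery of these induced contacts. No length correction or additional construct is needed.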